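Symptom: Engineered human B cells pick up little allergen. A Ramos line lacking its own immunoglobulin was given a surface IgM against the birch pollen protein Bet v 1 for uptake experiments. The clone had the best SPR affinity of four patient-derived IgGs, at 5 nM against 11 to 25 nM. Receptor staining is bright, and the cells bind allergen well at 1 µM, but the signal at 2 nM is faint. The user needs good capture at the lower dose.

Possible cause: The best soluble antibody may not be the best receptor. Severalfold SPR differences can reverse on the membrane, even with monomeric antigen and equal expression. Few clones have been examined this way and the mechanism is unknown, so test the explanation directly.

Remedy: Reopen the selection, this time on cells.

1. Put all four clones and an irrelevant receptor into the line as surface IgM. Compare them within one tight gate of anti-immunoglobulin Fab staining.
2. Titrate singly biotinylated allergen from below 2 nM to a plateau.
3. Run the series again with unlabeled allergen, brief washes of fixed length, and a noncompeting detection antibody. Express background-corrected signals as fractions of the plateau.
4. Chase labeled allergen with excess unlabeled allergen. Fit an exponential decay above background to obtain koff and the half-life, 0.693/koff.
5. Keep the clone with the highest occupancy at 2 nM, backed by slow release, whatever its SPR rank.

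Bright staining at 1 µM offers little reassurance, because that dose can fill good and mediocre receptors alike.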